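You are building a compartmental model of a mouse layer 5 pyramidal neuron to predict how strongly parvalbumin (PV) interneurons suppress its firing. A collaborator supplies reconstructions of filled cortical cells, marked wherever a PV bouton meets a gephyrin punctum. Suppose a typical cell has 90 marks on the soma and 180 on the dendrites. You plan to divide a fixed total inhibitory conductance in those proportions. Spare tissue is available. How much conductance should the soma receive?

Every mark depended on a gephyrin punctum, and gephyrin reveals somatic PV synapses less reliably than dendritic ones.

**1. Why might assigning one third to the soma mislead the model?**

Expect gephyrin to miss a fifth to a third of PV synapses on somata and around a tenth on dendrites. Calling those fractions s and d:

observed soma/dendrite ratio = true ratio × (1 − s)/(1 − d).

If, purely for illustration, s were 0.30 and d were 0.10, the true counts would be about 129 and 200. The soma's share would be 39% rather than 33%. The planned model would put too little inhibition near the site of spike initiation.

**2. How should the collaborator recount?**

Stain filled cells for PV, GABA-A receptor α1, and either VGAT or synapsin. Accept a PV bouton that touches the cell, holds the presynaptic marker, and faces a receptor punctum on that cell's surface in 3D, initially allowing an edge-to-edge gap of at most 0.15 µm. Set size and intensity thresholds against background. Gephyrin may be noted afterward, but its absence never disqualifies a bouton. List total and receptor-confirmed contacts by cell and compartment.

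Next, shift the receptor channel to estimate chance matches. Measure each compartment's detection rate in a subset of synapses identified without the postsynaptic marker, preferably by electron microscopy. Subtract false positives from each count and divide by the matching rate.

**3. What goes into the model, and how secure is it?**

Give the soma the fraction S/(S + D), where S and D are the corrected counts. Rerun the model with different thresholds and with total contacts to see whether its prediction holds. Do not substitute the illustrative miss rates, since the evidence is sparse and cells vary. The completeness of α1 also needs checking, and γ2 may help where subunits differ. Finally, equal conductance per synapse is an assumption. Gephyrin-negative boutons tend to be smaller and their function is untested, so try a range of weights for them.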